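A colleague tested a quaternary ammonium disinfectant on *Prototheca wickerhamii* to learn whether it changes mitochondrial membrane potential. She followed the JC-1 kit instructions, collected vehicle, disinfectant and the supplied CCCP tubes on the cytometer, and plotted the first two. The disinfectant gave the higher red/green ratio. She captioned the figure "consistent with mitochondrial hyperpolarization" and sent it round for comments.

The caption depends on the tube she left unplotted. CCCP should depolarize mitochondria, yet in *P. wickerhamii* it can push JC-1 toward red. The evidence for this is narrow and the cause unknown, so her own control must decide.

She should subtract background using matching unstained cells, look at red and green separately, and divide each tube's red/green ratio by that of its vehicle. If CCCP falls clearly below 1, her interpretation is provisionally reasonable, pending a second potential-sensitive probe with a successful uncoupler control. If it sits around 1 or higher, even "consistent with" says too much. Substituting "depolarization" would be equally unsupported, because the dye may not be reporting potential.

Should CCCP prove to raise the ratio, the caption can read: "Both disinfectant and CCCP increased the JC-1 ratio. Mitochondrial perturbation is possible, but whether and how potential changed is unresolved."

Disinfectants can also alter staining by permeabilizing cells. She should measure membrane integrity and oxidation under the same exposure, although neither supplies a direction.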